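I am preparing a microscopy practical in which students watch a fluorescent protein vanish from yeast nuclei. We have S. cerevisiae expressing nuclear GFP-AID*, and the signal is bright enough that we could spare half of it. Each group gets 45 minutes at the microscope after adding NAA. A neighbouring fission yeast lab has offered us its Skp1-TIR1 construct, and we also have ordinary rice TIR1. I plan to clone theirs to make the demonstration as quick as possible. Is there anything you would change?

The usual reasoning is that attaching Skp1 helps the ligase assemble and speeds degradation, but that benefit does not reliably carry over from fission yeast. In S. cerevisiae the fusion can take around two hours to clear nuclei, so your students would leave too soon. Use plain TIR1 on a medium-strength promoter and expect roughly twenty minutes. You may lose about a third of the starting signal, which the fusion would preserve but you can spare. The evidence for these timings is limited, so rehearse with 1 mM NAA, imaging every few minutes beside a treated receptor-free control.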